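Outward form can outlast the ability to perform, so checks of form tend to be optimistic.

Drug-arrested Leishmania parasites can retain fluorescent protein and exclude a death dye, although their cultures mostly never multiply again. Other lines look dead and recover, for reasons unknown. Recovery has to be measured by removing the drug and waiting for growth.

A computer model of crystalline urea, built with automatically assigned parameters, has nearly correct dimensions when merely relaxed to an energy minimum. Given room-temperature motion it loses its order, probably because its charges are too strong. The mechanisms differ, but neither first check imposes the demand that exposes failure.

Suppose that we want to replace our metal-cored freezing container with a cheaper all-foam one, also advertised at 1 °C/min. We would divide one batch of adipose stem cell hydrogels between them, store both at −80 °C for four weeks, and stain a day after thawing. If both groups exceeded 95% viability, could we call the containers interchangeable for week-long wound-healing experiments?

This comparison inspects condition at one moment and draws a conclusion about sustained work. The stained cells correspond to the fluorescent parasites, and a week in culture to the room-temperature simulation. We could conclude only that membranes were equally intact on day one. Claiming more could admit a container that yields inferior gels.

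Containers advertised alike can differ about threefold in cooling time. Gels from the faster one may stain equally well, then barely grow, secrete far less and lose more cells. Cooling rate is probably responsible, though it hasn't been isolated. Before switching, do the following.

1. Log about four runs per container in a dummy vial, with the working volume and load.
2. Look for roughly 30 minutes from −10 to −40 °C. Treat reaching −80 °C within an hour as a warning, and insulate and retest.
3. Fix the load, starting temperature and freezer position.
4. Compare pilot and unfrozen gels at 24 and 96 hours, requiring stable viability, rising total cell number and accumulating VEGF.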